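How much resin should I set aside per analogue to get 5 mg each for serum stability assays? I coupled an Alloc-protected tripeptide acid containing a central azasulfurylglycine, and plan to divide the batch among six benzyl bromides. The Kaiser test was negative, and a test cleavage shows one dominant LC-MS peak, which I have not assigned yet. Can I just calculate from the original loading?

Assign that peak first, because most of your chains could lack two residues. This fragment can split on activation, attaching just its N-terminal residue. Look for the target mass minus 94 Da and minus the fragment's C-terminal residue mass. Proportions are uncertain outside one peptide family.

If that species dominates, start again. Keep Alloc, put Fmoc on the sulfonyl-bound hydrazide nitrogen of the tert-butyl ester using Fmoc-OSu, then cleave the ester. Couple, cap, remove Fmoc with piperidine and alkylate. Budget from intact peptide, allowing for half to three-quarters monoalkylation and further purification losses.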